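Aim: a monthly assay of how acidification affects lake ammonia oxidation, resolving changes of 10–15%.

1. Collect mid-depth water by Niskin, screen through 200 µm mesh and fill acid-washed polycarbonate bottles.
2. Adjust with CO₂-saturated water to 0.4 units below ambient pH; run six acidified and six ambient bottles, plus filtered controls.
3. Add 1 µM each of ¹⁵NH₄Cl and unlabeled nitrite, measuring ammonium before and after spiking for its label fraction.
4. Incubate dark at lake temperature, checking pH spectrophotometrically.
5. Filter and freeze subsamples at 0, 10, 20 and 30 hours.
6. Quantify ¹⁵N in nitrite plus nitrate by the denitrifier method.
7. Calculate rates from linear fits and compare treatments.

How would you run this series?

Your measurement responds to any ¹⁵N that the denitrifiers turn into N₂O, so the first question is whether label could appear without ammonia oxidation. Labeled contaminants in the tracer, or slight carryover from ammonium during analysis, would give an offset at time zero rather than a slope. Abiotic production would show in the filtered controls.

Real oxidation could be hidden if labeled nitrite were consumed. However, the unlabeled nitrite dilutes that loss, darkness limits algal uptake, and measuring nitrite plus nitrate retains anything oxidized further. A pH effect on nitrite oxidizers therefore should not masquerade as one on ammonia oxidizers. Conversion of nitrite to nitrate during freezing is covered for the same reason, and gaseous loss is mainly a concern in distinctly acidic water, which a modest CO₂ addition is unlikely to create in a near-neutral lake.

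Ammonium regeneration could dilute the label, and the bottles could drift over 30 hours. Your pH checks cover drift, but would anything reveal dilution? You measure the label fraction only at the start. If it decayed to half during the incubation, the calculated rate would be roughly a quarter too low, yet four cumulative points would still lie close to a line. Replicates would agree because they share the bias.

That matters because pH may affect the bacteria and grazers releasing ammonium as well as the oxidizers. With only a micromolar spike, modestly faster turnover in acidified bottles could look like 10–15% inhibition, and slower turnover could hide a real effect. Following ammonium concentration alone would miss this, since release and consumption can balance.

I would therefore add one measurement before running the series. Determine ammonium's ¹⁵N fraction in both treatments at 0, 10, 20 and 30 hours, and divide each bottle's product slope by its time-averaged fraction. Do this every month, since turnover is likely to be seasonal, and compare only the corrected rates.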